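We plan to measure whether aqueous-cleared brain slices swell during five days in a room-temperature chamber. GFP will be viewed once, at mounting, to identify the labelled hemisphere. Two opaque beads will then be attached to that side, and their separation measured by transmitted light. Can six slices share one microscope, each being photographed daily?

A long stay in the chamber raises the possibility that something will decay before it is read. Concentrated oxygenated haemoglobin, for example, can lose binding activity during overnight dialysis, probably through oxidation. In cleared tissue, GFP fades over days and makes late images seem sparsely labelled. That is why prolonged GFP imaging calls for 1% (w/w) EDTP (Quadrol) in the matching solution, gel and bath.

For fading to bias a result, however, some later measurement must depend on fluorescence. Here GFP has done its whole job at mounting. The beads cast the same shadows however dim it becomes, and their separation supplies all the data.

The slices can therefore share the microscope in their usual medium, without EDTP. Photograph each daily at the same magnification, and express its bead separation relative to the starting value.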